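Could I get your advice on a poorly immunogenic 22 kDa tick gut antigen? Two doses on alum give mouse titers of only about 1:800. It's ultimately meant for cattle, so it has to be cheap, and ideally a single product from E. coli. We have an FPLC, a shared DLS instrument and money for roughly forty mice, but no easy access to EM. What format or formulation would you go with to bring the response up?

I'd replace alum with a water-in-oil adjuvant such as Montanide ISA 61 VG, and fuse the antigen to Aquifex aeolicus lumazine synthase. Oil emulsions are cheap and established in cattle, including in Bm86 tick vaccines. The fusion adds 60-copy display and T-cell help from a single E. coli polypeptide.

First check the antigen's folding, since many tick gut proteins are rich in disulfides. If a nonreducing gel shows a ladder, try SHuffle cells at 16 to 20 °C or redox refolding.

Attach the antigen to the scaffold's C terminus through a flexible linker of 10 to 15 residues, and screen the reverse orientation alongside. You can manage without EM: a Superose 6 peak after the void and a narrow DLS population around 20 to 30 nm in diameter are good evidence of assembly. Reduce endotoxin to similarly low levels across preps.

I'd use five groups of eight:

- Plain antigen on alum provides the baseline.
- Plain antigen in oil tests the cheapest fix.
- Particles on alum test the format alone.
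- Particles in oil test the combination.
- Plain antigen on alum with about 10 µg Quil-A tests another affordable veterinary adjuvant.

Give 10 µg of antigen equivalent subcutaneously on days 0 and 21, and bleed on days 0, 35 and 70 to check persistence. Coat ELISA plates with unfused, tag-free antigen, and confirm that the sera recognize tick gut extract.

If plain antigen in oil comes within two- or threefold of the particles, take it forward, because it will be easier to manufacture. If the fusion is insoluble, try the small heptamerizing domain IMX313. If every group stays low, conjugate the antigen to KLH to test whether stronger T-cell help rescues it.

Before injecting, check that a drop of emulsion stays intact on water. Move to a few calves early, since mouse adjuvant rankings often don't carry over.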